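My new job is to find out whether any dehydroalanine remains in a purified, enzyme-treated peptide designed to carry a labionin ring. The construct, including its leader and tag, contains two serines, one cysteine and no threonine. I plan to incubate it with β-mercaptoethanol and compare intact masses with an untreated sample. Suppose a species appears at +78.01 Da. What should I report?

First I need to list what could accept the thiol. This readout becomes ambiguous when a peptide might contain free dehydrobutyrine. In at least one scaffold, that residue adds β-mercaptoethanol from within a finished labionin ring, although it stays unreacted in a linear analogue. Its adduct is then easily mistaken for that of dehydroalanine.

But the enzyme makes dehydrobutyrine by dehydrating threonine, and this construct has none. The only dehydro residues it can carry come from the serines, so the ordinary interpretation holds.

I'll use 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris-HCl, pH 8.0, at 37 °C, and take spectra at one and five hours. There is no reason to build a linear analogue to compare dehydrobutyrine reactivity.

Dehydroalanine could remain because no ring formed or because the reaction stopped at lanthionine. I've only been asked whether it is present, and the answer would be the same either way. If the adduct appears on treatment, I'll report residual dehydroalanine.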